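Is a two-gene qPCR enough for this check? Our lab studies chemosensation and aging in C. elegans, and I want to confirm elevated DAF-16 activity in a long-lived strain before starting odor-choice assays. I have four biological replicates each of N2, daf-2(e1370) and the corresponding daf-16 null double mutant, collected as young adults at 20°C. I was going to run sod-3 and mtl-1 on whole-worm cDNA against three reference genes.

The usual approach is to read sod-3 and mtl-1 induction as DAF-16 activity, and its flaw is that DAF-16 can matter without either gene rising. That problem arises in sensory mutants such as daf-10, where young adults mainly show a fall in DAF-16-repressed genes. With such a strain, you would measure both directions and establish the cause genetically.

Your strain, however, carries daf-2(e1370). Reduced insulin-like receptor signaling is exactly the condition these reporters suit, and using the animals in odor assays later does not change that. Go ahead with your two genes.

Check primer efficiencies, then subtract the mean reference Ct from each target Ct to obtain ΔCt. Subtract the mean N2 ΔCt and reverse the sign to get log2 fold change. Run your statistics on ΔCt, treating each independent culture as one replicate. Both transcripts should rise clearly in daf-2 and lose most or all of that rise in the double mutant.

Make sure the samples were matched by developmental stage, since daf-2 animals grow more slowly. You do not need a larger panel for this question.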